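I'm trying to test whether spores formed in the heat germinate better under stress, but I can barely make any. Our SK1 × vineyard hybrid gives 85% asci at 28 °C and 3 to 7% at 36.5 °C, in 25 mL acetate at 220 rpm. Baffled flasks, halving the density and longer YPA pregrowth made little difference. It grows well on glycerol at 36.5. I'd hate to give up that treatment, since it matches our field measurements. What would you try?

I'd try plates at 36.5 °C. Near its upper temperature limit, SK1 can sporulate well on agar yet barely at all in liquid, and your glycerol and flask results argue against respiration or aeration being limiting. Your hybrid may differ, so pilot plates beside a flask.

Resuspend a 5 mL YPD overnight in 450 µL water and spread 150 µL per plate on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Incubate for ten days, with your 28 °C controls on plates too, then scrape into water and count, noting tetrads separately. Measure the medium's temperature, since half a degree could matter.

If plates don't help, scale up. At 5%, 25 mL at 2 × 10⁷ cells per mL still holds 25 million asci. Remove vegetative cells with Zymolyase and detergent washes, treating controls identically, and avoid heat or ether killing, which could distort your stress test.

Failing that, move flasks from 28 to 36.5 °C after 0, 2, 4, 6 and 8 hours, fixing a sample for DAPI at each shift, and score at 48 and 72 hours. Choose the earliest usable shift before spores appear, although your claim narrows to heat during the later stages. Or try 34 to 35 °C or a daily cycle peaking at 36.5 °C.

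If yields stay low, heat could be selecting particular spores rather than changing them. To check, regrow spores from both treatments, sporulate their descendants at 28 °C, and see whether the difference disappears, as an induced effect should.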